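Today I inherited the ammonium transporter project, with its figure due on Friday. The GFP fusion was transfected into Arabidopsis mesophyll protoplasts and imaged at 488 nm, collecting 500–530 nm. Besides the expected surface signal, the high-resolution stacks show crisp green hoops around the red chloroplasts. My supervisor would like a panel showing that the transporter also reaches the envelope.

Crisp hoops don't tell me which molecule is emitting. Chloroplasts fluoresce mainly red, but they can supply their own green outline at any resolution. I'll book the lifetime microscope and bring mock-transfected protoplasts to view at matching settings. The labeled cell surface will be my GFP standard, probably 2–3 ns, and the chloroplast center my background standard, probably faster. Hoops without the surface's lifetime count as autofluorescence. Hoops that share it earn a follow-up with envelope markers. The panel waits for that measurement.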